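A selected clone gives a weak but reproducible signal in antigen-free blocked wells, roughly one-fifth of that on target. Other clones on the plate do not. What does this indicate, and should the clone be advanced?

The clone most likely binds the target but also has some off-target binding. Because the other clones are clean, this is a property of that clone or its preparation. I would advance cleaner clones first and keep this one as a backup pending one more plate.

There are three likely causes, in order:

1. The clone is mildly sticky or aggregated, giving signal on several unrelated surfaces. Try 0.1% Tween 20 and 300 to 500 mM NaCl, and isolate the monomer by size exclusion if it is purified protein.
2. It is more concentrated than the others. If the target signal is saturated, the fivefold ratio understates its specificity, and dilution should remove the background first.
3. It recognises the blocker or a capture reagent, such as streptavidin. The background should disappear when that component is changed. Check whether the blocker contains a relative of your target, such as alpha-lactalbumin in milk for lysozyme, since clones that bind both can survive depletion against the blocker.

To distinguish these, run a threefold dilution series alongside a clean clone at matched concentrations. Test target, an unrelated protein and antigen-free wells with two different blockers, such as BSA and casein. Include any such relative in purified form, since blocked wells may present little of it. Also preincubate one subsaturating dilution with excess soluble target, around 1 µM, which should suppress genuine target binding.

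Advance the clone if soluble target competes and, below saturation, the signal is at least ten times both background and that on any relative you need to distinguish. Drop it if it still binds unrelated proteins, as that usually worsens in complex samples. If its only off-target binding is to the blocker, check that the same protein is absent from your intended samples.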